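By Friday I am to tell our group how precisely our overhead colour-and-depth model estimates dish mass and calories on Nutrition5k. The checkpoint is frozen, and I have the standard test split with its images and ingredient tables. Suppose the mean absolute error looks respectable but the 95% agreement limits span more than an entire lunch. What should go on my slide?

That combination would send me to the labels. Nutrition5k has grossly inflated weights in under 1% of its test dishes, enough to widen mass, energy and fat limits by anything up to tenfold. For k errors of size E among n dishes, mean absolute error gains about kE/n, but variance gains about kE²/n. So the average can look tolerable while the limits balloon.

I need to audit before opening the dish-level predictions. Sorting every target will expose things like multi-kilogram servings. I must also scan ingredient weights and compare their sums with stated masses, since a normal-looking dish can hide an absurd component. I'll correct gross errors against the images and recompute mass and all nutrients. Trimming the largest residuals won't do, because I could be discarding correctly labelled, difficult salads.

Next I'll evaluate the frozen predictions twice. The original-label score can sit on the slide for comparison with the literature, beside the number of records changed. The corrected limits will be my headline.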